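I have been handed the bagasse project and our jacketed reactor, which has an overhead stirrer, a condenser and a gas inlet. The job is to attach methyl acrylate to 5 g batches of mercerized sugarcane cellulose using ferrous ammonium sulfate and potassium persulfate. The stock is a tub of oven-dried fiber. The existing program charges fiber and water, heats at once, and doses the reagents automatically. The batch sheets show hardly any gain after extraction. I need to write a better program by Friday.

Anyone looking at that gas inlet would try nitrogen first, and perhaps trim the iron in case it scavenges radicals. I doubt either deserves my first batch. This initiator tolerates air in a flask under a condenser, and going below equimolar iron can reduce grafting.

What bothers me is that the fiber is wet for only minutes before initiation. Oven drying probably closed its pores, and a better reactor does nothing about that. Reswelling can turn a negligible gain into one approaching the fiber's own weight, so the program has to begin a day earlier.

1. I will charge 5 g of fiber and 1 L of water, preserving 200 mL per gram, and stir slowly for 24 hours at room temperature.
2. I will leave that water in the vessel, with the condenser running and the reactor in the hood.
3. At 40 °C, I will dose equimolar iron salt and persulfate and allow 10–15 minutes. A few millimolar is only my opening guess.
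4. I will feed distilled monomer slowly to 0.24 mol/L, then hold the contents at 55–65 °C for two hours.
5. I will wash with water, Soxhlet-extract with acetone for 72 hours, dry, and extract again to confirm a stable mass.
6. I will calculate 100 × (extracted dry mass − starting dry mass) / starting dry mass, and look for growth at 1735 cm⁻¹ against the mercerized stock.

I cannot assume these conditions transfer exactly to bagasse or to this scale. I will therefore run duplicates with and without the soak, then lengthen it until grafting stops rising. If soaked batches remain poor, I will check internal temperature, persulfate delivery and hold time. Only then will I connect the nitrogen.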